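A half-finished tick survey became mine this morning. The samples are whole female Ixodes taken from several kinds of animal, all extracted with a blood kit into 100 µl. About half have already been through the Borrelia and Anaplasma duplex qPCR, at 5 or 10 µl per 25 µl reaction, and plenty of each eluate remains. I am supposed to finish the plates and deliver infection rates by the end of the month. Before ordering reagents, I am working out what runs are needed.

The usual course would be to keep loading generously and perhaps spike a few engorged samples to look for a late Cq. The flaw is that this checks the wrong thing in too few ticks. Inhibition in host-collected material reaches flat ticks too, blood kit or not, and it tends to erase the signal in some extracts while leaving others untouched. Three perfect curves could easily come from a collection containing many dead reactions. Nor does a curve for one organism show that the other could have amplified.

Not every lab finds this, and the cause is unknown, so my first order is for reagents to test it here.

The finished plates give me negatives to draw on. I need 40–50, with each kind of animal and each feeding stage represented, and no unfed ticks as stand-ins. Both targets go into the master mix at 10,000 copies apiece per well. Every extract gets a 2, a 5 and a 10 µl well, and each plate gets a spike-only control.

I'll note the Cq values, but the decision rests on a table of how many spikes vanished, by volume and by organism. I need zero for both organisms. If 2 µl misses that standard, I go lower. Even zero out of 40 only bounds the failure rate at about 3/40, or 7.5%, with 95% confidence, so I shouldn't trim the panel.

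Assuming 2 µl passes, the untested ticks get duplicate wells of undiluted extract at that volume. All the inherited negatives get the same, unless their original volume also passed. Only then do I calculate infection rates. Scaling up the old figures won't do, since my panel of negatives is biased towards inhibition.

The sensitivity cost looks tolerable. The ceiling on detection is 1 − exp(−Nv/V), for N copies, v µl tested and V µl eluted, so testing 4 µl in total catches about 98% of 100-copy extracts. Extra replicates would help with scarcer targets.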